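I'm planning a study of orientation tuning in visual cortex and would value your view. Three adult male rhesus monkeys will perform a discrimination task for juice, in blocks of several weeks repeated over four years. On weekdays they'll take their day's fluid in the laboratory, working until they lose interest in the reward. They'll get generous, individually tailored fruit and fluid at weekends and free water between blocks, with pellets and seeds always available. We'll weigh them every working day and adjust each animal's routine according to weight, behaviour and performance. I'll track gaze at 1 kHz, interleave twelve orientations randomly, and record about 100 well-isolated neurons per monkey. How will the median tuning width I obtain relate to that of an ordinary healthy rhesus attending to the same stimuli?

Let's picture a visual cortical neuron on a working morning. The monkey has not drunk since the previous session, so plasma osmolality may be up by roughly a few percent at most. Vasopressin conserves water, cerebral blood flow remains regulated, and brain cells adjust their volume. As juice arrives over the session, the mild deficit eases. Throughout, our neuron receives the same arrangement of inputs that gives it its orientation selectivity.

For fluid control to change that selectivity, we would need enough physiological disturbance to upset cortical excitation and inhibition. These animals drink until they lose interest, receive generous weekend supplies, have free water between blocks and are weighed every working day. A severe or accumulating deficit is therefore unlikely, even over four years.

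Later in the session, our neuron may receive less attentional drive as the monkey becomes satisfied. That mainly scales response height, with little effect on width. Random interleaving spreads the drift over all twelve orientations, and gaze tracking and performance let us identify disengaged trials. Our comparison animal is also attending, so attention itself is no systematic difference.

Over months, the neuron also experiences a great deal of practice. Discrimination training can sharpen tuning in neurons relevant to the trained orientations, especially beyond primary visual cortex. To move our median substantially, though, it would have to change much of the sampled population appreciably, whereas we would expect modest, selective changes.

We should therefore obtain a median tuning width close to that of an ordinary healthy, attentive rhesus, given the same cortical area, stimuli and definition of width. The fluid routine should mainly affect how long the monkeys work, and gives us no reason to correct the tuning estimate.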